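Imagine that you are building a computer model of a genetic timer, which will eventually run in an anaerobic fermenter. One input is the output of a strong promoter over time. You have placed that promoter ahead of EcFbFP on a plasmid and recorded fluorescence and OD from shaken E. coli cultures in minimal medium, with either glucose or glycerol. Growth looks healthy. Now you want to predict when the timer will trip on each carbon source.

Most people would divide fluorescence by OD and feed the curve into the model, which risks building in a shutdown that never happened. At high expression in minimal medium, EcFbFP and its relative PpFbFP can give a sinking ratio from a perfectly steady promoter. Glycerol makes it worse, so you could invent a carbon-source effect too. Part of the cause is protein degradation. Flavin supply may also lag behind synthesis, though that isn't established. And healthy growth won't warn you.

So here is what matters most. Rebuild the construct with iLOV, and make a YFP version to check it against, keeping promoter, vector, and host the same. Grow them side by side on both carbon sources, with air, because YFP needs oxygen. If the promoter is inducible, try several inducer levels.

Excite the flavin reporters at 450 nanometers and read at 495. Take fluorescence over OD, subtract the same ratio for nonexpressing cells, and call that c. Don't skip the subtraction, since iLOV is only about an eighth as bright as EGFP.

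Now find where the natural log of OD is straight against time. Its slope is μ, and comparing it across strains reveals burden. In that window, fit the slope s of ln(c). Net production per biomass is c(μ + s). A slope of zero means steady state, minus μ means no net production, and anything steeper means loss beyond dilution.

Let a trend into your model only when YFP shows it too. If the reporters disagree, run Western blots at three exponential-phase times, loading equal biomass. Fading bands suggest degradation or reduced synthesis. Steady bands with fading fluorescence suggest incomplete flavin loading. Then change reporters, or work where they agree.

Remember that the evidence behind this advice is narrow, covering one strain over roughly one doubling. And although iLOV glows without oxygen, check it against mRNA there before trusting your fermenter prediction.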